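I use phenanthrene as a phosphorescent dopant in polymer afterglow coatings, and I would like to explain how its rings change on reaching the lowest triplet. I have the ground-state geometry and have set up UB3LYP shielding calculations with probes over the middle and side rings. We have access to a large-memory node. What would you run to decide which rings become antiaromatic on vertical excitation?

Calculate the triplet shieldings with state-optimized CASSCF-GIAO, making all fourteen π electrons and fourteen π orbitals active. Dalton can handle this with 6-311G(d) at your existing geometry. The reason is that UB3LYP inflates triplet NICS(1)zz in small acenes by something like 10–30 ppm, even when ⟨S²⟩ looks ideal, and can make a nonaromatic ring pass for antiaromatic. How well that carries over to angular phenanthrene is uncertain, so keep your planned job and compare.

Identify the triplet from its symmetry and dominant configurations, as energy order can mislead. With z perpendicular to the plane, negate the orbital σzz at 1 Å over each ring center. Reserve "antiaromatic" for distinctly positive results. Distinctly negative rings are aromatic, and those close to zero are nonaromatic. For a doubtful ring, map the isotropic shielding. Strong antiaromaticity shows as a deshielded interior, with weakened bond shielding displaced outward.

Should the node prove too small, set UHF-GIAO beside UB3LYP using one geometry and basis. UHF typically has the reverse bias, so trust agreement, and report small values on opposite sides of zero as probably nonaromatic.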